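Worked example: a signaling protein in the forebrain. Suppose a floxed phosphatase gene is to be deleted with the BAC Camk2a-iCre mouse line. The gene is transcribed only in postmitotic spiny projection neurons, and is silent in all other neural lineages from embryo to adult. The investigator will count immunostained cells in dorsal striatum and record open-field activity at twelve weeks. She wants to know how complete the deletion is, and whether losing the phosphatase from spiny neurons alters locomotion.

A conditional knockout removes a protein where two things overlap: recombination by the driver and expression of the gene. The BAC Camk2a-iCre line recombines in around four fifths of striatal cholinergic interneurons as well as in projection neurons. When those interneurons or their precursors express the floxed gene, they lose it too, and a phenotype can be assigned to the wrong cells. Such cases call for co-staining with choline acetyltransferase.

Here the gene is silent in that lineage throughout life. The interneurons will carry a recombined allele, but they have no phosphatase to lose, either as precursors or as mature cells. The standard design is therefore correct.

First, breed mice homozygous for the floxed allele so that each litter contains Cre-positive animals and Cre-negative controls. Littermates share their genetic background and rearing, which makes them the appropriate comparison.

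Second, record open-field activity at twelve weeks, balancing the groups for sex and time of day and keeping the observer unaware of genotype. Choose the main outcome, such as total distance traveled, in advance.

Third, cut sections at matched striatal levels and stain both genotypes for the phosphatase in the same batch. Image them with identical settings, count positive cells per square millimeter, and average the sections to give one value for each mouse.

Fourth, estimate the fraction of expressing cells that have lost the protein as 1 − (knockout density ÷ control density). A general neuronal counterstain will show whether the cells themselves are still present.

Finally, compare locomotion between genotypes, with the animal as the unit of analysis and litter taken into account. If the protein is depleted and activity differs, attribute the change to loss of the phosphatase from spiny projection neurons, with no separate experiment on the interneurons.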